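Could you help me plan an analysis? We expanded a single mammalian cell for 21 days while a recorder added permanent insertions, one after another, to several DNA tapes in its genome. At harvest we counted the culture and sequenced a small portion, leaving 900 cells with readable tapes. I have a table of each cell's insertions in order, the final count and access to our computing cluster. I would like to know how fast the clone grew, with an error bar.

A hasty estimate could be more than double the true rate if you cluster the cells by UPGMA, freeze that topology and re-date it with an editing model. The likely reason is that misplaced cells force nearly unedited ancestors, pushing divisions toward day zero.

Instead, infer topology and times together using SciPhy in BEAST 2. Allow per-tape editing rates and unequal insertion probabilities, and fix the origin at 21 days. Budget about two weeks, or subsample randomly and accept less precision.

If neither is affordable, build UPGMA from order-aware distances, multiply every branch by 21/root height, and fit a birth-death-sampling model with those times fixed. That interval will omit tree uncertainty.

Either way, estimate the sampling fraction, because fixing it can bias growth. Run 900/final count only as a comparison. Report r = birth rate − death rate with its interval, then check exp(21r) against your count and ln(2)/r against the line's doubling time.

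Evidence on these growth errors is thin, so let those checks judge your fit.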